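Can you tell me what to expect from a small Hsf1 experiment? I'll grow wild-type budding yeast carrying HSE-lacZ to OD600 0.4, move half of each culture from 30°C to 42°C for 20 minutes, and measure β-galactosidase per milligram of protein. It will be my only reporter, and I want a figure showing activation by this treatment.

Unequal cell recovery might worry people, but normalising to protein covers it. Relying on a lone indicator also gives me pause, since one qualified with a particular stimulus can overlook others, possibly because they favour different promoters. HSE-lacZ can see peroxide but little of starvation, with tagged Hsp26 and Btn2 doing the converse. Experience differs among labs, so a survey of stresses calls for checking both types against each.

Those gaps appear when you move beyond heat, though. You're applying heat alone to exponential cells, where any of these reporters should suffice. Expect clear induction, severalfold or more. Go ahead with lacZ alone, and read the size of the response in your strain by dividing the heated half's activity by that of the 30°C half.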